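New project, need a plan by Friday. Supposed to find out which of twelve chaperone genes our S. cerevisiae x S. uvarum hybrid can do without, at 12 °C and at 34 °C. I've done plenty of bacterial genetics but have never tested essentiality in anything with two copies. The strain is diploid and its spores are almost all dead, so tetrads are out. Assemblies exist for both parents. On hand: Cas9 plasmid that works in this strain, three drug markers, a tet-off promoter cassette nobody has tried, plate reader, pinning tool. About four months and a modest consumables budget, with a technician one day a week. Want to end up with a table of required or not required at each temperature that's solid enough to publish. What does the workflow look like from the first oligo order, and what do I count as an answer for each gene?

I would delete both parental copies with Cas9, and use conditional alleles for whatever resists deletion. Failure to get a knockout is never an answer by itself.

Spend the first two weeks confirming that the hybrid grows at both temperatures, since 34 °C may be near its limit, and sequencing it to check copy number and heterozygosity. Order species-specific guides, primers for marker cassettes with 50 to 60 bases of species-specific homology, and junction and internal primers for all 24 alleles. Try tet-off immediately on a known essential gene with its other copy deleted, checking that the cassette includes the transactivator. Use ADE2 as a dispensable control.

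In weeks three to eight, replace each copy separately, using one marker per species, then delete the remaining copy. Allow three to four hours of recovery before selection. Plate the second round at 25 °C and at both test temperatures, since a null might survive at only one. Keep three independent clones, covering both deletion orders, and lose the Cas9 plasmid. Require correct junctions and no internal product from either allele, because hybrids readily retain extra copies. Media and PCR are good technician jobs.

Sequence every null you will score, with a few single deletions and ADE2 controls. Editing can cause loss of heterozygosity (LOH), which these PCRs miss, and a harmful deletion may select for it in every clone. Map to both assemblies together and look for tracts missing one species' sequence, including beside the target. LOH equally common in controls implicates the procedure, while LOH confined to nulls suggests selection.

By week twelve, put the remaining copy of each stubborn gene, including any whose nulls all carry large LOH, under tet-off in a sequenced single deletion using the third marker, and test with about 10 µg/ml doxycycline. If repression is leaky, delete the gene with a covering plasmid present and measure plasmid loss at each temperature.

Phenotype strains as they arrive, using tenfold spot dilutions on three occasions alongside the parent and single deletions. Allow two to three days at 34 °C and up to three weeks at 12 °C. Reserve the last month for rescue and sequencing survivors of shutoff or plasmid loss.

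Score "not required" when nulls with parental heterozygosity and copy number grow, reporting plate reader growth rates for any defect. Score "required" when independent nulls or shutoff strains with that background intact fail to grow and restoring the gene rescues them, or when a covering plasmid cannot be lost although controls lose it readily. Growth under tet-off alone remains "unresolved", since residual protein may suffice. So does growth only with large LOH.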